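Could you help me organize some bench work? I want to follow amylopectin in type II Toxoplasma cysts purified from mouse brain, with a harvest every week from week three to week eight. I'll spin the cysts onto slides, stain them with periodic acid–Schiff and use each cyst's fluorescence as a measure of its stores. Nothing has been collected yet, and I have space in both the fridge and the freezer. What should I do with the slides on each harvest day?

Give each set 30 minutes in 4% paraformaldehyde made up in phosphate-buffered saline (PBS), then move it to PBS at 4 °C until you stain.

The freezer is tempting, but fixing and storing in methanol at −20 °C gives dimmer staining, as is known for mouse brain cysts of one type II line at your time points. An all-methanol series still shows the overall rise and fall. Changing methods midway, however, could imitate a change in amylopectin, so never pool intensities from the two. Use paraformaldehyde from your first harvest to your last.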